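Unrelated cells often share a marker, so a label that is exclusive in one setting can overcount in another.

In cultures of retina previously starved of blood, the neuronal stain βIII-tubulin also colours some migrating glia. Anyone who measures all the stained outgrowth credits nerve fibres with territory that belongs to support cells.

In freshly injured spinal cord, the mistake runs the other way. The antibody CC1, meant for myelin-making glia, can pick up grey matter neurons as well, for unknown reasons, and so swell the apparent glial population.

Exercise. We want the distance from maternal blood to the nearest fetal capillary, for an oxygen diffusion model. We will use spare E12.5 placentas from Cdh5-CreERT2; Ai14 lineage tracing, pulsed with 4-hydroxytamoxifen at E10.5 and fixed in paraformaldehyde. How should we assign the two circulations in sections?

Solution. Using tdTomato alone would repeat those errors, with trophoblast as the unintended cell. Maternal spaces would be classed as fetal, and distances drawn between the wrong walls.

Besides endothelium and most blood progenitors, this pulse labels sinusoidal giant cells and syncytiotrophoblast I, probably reflecting their Cdh5 expression. Layer II remains dark between two red compartments.

Stain MCT1 for layer I and MCT4 for layer II, and resolve them confocally. Assign spaces on the MCT1 side as maternal. Confirm those on the MCT4 side with Endomucin on adjacent sections, then measure across both layers.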